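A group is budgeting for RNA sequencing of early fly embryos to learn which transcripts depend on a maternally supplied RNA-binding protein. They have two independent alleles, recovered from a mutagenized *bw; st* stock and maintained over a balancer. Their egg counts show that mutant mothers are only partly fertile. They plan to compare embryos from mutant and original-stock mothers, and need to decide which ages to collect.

The choice depends on when each genotype's embryos fail. Suppose a fraction b arrests immediately because of background, and a fraction m of the remainder fails because of the mutation. Ignoring other losses, hatching is H = (1 − b)(1 − m).

One count cannot determine two unknowns. Nor can b be borrowed from the parent, since crossing changes the background. In *bw; st*, b may approach one half, although the evidence is sparse and needs checking locally. Such a reference would hide a mutant deficit and fill the control libraries with arrested eggs. Balancer sisters mask recessive defects, so using only them can charge background losses to the gene.

Both controls are therefore needed. Mate parental females, balancer sisters and mothers carrying both alleles to the same wild-type stock. Combining alleles complements unrelated induced lesions. Measure H as one minus the unhatched fraction of 300 to 400 eggs each, after 48 hours at 25°C. If the controls disagree substantially, H cannot establish a partial effect.

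Timing supplies the missing information. Fix brief collections at about 50 and 90 minutes, at least 150 eggs per cross, and stain with DAPI. Nuclei double each cycle, so cycle ≈ 1 + log2(nuclei) through cycle 8. Estimate later cycles from peripheral nuclei.

Because cycles are ordered, use ordinal logistic regression on genotype and collection time. Compare the three pairwise P values in ascending order with 0.0167, 0.025 and 0.05, stopping when one fails.

Conditioning on passage through the background arrest removes the factor (1 − b). Locate that stage from the controls, exclude embryos stalled there in every genotype, and refit. Report both versions and the shares excluded.

If the controls coincide and mutants depart from both, sequence stage-matched embryos around the start of that departure. If mutants match the parent, background suffices as an explanation. Two defects at one stage can be separated only with further genetics, such as outcrossing or transgenic rescue.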